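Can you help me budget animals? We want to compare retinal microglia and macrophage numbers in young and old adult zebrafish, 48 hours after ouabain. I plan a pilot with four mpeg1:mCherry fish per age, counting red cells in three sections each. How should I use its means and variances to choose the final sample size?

Before calculating anything, notice that your pilot measures the display of a marker in damaged tissue. Damage can leave cells unmarked, and replication cannot restore what the scoring excludes. With reporter viruses that fuse and kill cells, the dying cells go dark, so counting more wells merely gives a more precise underestimate of infection.

Your red counts will also be too low, and their variance will mix differences in cell number with differences in expression. You might size the whole study around an age effect on the reporter.

At 24–72 hours, mpeg1:mCherry misses many apparent macrophages, although it labels essentially every leukocyte in controls. There is no established correction factor. Stain the pilot sections for L-plastin and count all positive cells, regardless of mCherry, per 100 µm of retinal length. At both ages, verify that Mpx-positive neutrophils are rare and that H&E shows chiefly macrophages. Then average the sections within each fish, and base your sample size on the between-fish variance of those L-plastin counts.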